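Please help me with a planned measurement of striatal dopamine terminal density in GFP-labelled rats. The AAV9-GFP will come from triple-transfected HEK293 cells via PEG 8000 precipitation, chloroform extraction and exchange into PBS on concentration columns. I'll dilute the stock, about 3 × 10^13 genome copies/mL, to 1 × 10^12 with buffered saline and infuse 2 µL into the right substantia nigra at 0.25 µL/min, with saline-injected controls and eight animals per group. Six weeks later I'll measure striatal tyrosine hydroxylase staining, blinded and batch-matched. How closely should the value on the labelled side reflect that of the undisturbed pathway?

Your infusion delivers 2 × 10^9 genome copies and contains only about 67 nL of the original stock, which helps put contaminants in proportion. Water saturated with chloroform holds roughly 8 mg/mL, so even without buffer exchange you would inject only about 0.5 µg. The columns should cut that a hundredfold or more, and the remainder disperses quickly. Albumin can be retained by the columns, but even 1 mg/mL in the stock would deliver only about 70 ng. Neither is likely to cause lasting nigral damage after your thirtyfold dilution.

The more credible risk is GFP itself, since heavy expression can lower tyrosine hydroxylase or kill dopamine neurons, and saline does not control for that. However, this is mainly a concern at doses several to tens of times higher than yours, with the threshold depending on the promoter. Infusing 2 µL over eight minutes should cause little mechanical injury, which your saline group covers.

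I would expect the labelled side to reflect the undisturbed pathway closely at six weeks, roughly within 10 to 15% and probably indistinguishable from saline controls. Go ahead as planned, and report the injected-to-uninjected ratio for both groups, using a detection channel that does not pick up GFP.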